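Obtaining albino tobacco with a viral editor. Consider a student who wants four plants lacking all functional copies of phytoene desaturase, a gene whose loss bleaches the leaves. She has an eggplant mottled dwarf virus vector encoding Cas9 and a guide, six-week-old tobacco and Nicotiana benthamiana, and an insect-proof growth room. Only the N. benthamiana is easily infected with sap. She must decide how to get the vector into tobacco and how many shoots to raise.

A graft provides the route, and its orientation matters most. Source-sink reasoning favors a tobacco scion, yet a tobacco rootstock can yield roughly threefold more editing, probably because it becomes more widely infected. This advantage has had little testing, and other hosts or viruses call for trying both arrangements.

The student should wedge an N. benthamiana shoot into decapitated tobacco that retains several leaves and buds. After seven days of healing, she rubs infected sap onto two scion leaves. About five weeks later, she collects young, symptomatic leaves from the tobacco side shoots and calculates indel reads over total reads for each homeolog. The most edited leaves supply discs for regeneration without selection.

She should expect the edited fraction of plants to be about half the leaf value, since infected cells appear to regenerate poorly. Leaves at 70% thus suggest roughly a third edited, with fewer fully knocked out. Assuming one complete knockout in seven, four require 28 regenerants on average, making 45 a sensible target. Green plants also need genotyping, and virus status requires a separate RT-PCR test.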